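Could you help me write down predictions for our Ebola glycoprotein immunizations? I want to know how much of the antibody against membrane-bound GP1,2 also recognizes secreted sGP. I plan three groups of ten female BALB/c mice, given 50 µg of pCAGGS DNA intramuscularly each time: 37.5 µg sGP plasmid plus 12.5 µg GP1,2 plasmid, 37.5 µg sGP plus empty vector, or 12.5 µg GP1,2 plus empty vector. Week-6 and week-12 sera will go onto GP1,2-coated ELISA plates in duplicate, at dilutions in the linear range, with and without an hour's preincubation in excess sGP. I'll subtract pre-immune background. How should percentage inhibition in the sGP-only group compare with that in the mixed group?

Let's start with what each group's antibodies have seen. sGP and GP1,2 share their first 295 or so residues, and our plate reports only antibodies that bind GP1,2. In sGP-only mice, essentially all of those were raised against shared epitopes, so excess sGP should block them. Mixed mice can also respond to GP1,2-specific regions, such as the mucin domain and GP2. However, they get three times as much sGP plasmid, and cross-reactive B cells are stimulated by both antigens.

Could co-delivery change how much protein each plasmid makes? It could, but we have matched total DNA and promoter load with empty vector. Modest expression changes would mostly move titres, and we measure each serum against itself. Changing the pattern would take a large shift in the antigen ratio, which we have little reason to expect.

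Now we follow the competitor onto the plate. If sGP sticks to bare plastic, it captures antibody and makes inhibition look too low. On a coated, blocked plate washed with detergent, that should be minor, and wells without GP1,2 would reveal it.

So we predict high inhibition in the sGP-only group, roughly 80 to 100 percent, with the mixed group similar or somewhat lower at both bleeds. The GP1,2-only group should show clearly less. Any shortfall in the mixed group estimates its GP1,2-specific binding. The sGP-only sera may need less dilution to reach the linear range, and their high inhibition would not imply a stronger response.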